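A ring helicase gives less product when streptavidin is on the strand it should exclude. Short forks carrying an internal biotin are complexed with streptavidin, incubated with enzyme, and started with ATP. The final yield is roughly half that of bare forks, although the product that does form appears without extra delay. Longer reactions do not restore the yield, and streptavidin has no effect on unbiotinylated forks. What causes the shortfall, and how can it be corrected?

The likeliest cause is that streptavidin interferes with helicase loading. On a short fork, a protein about 5 nm across sits close to where the ring must bind, and you are adding it first. A lower yield with unchanged timing suggests that fewer forks acquire a productive helicase, while those that do are unwound normally. If loading mostly happens during the preincubation, extra reaction time cannot recover the rest.

To correct it, reverse the order of addition. Load the helicase on bare biotinylated fork, using ATPγS or AMP-PNP if it needs nucleotide to bind. Then add about a tenfold excess of streptavidin tetramer over DNA for five minutes and start with ATP. Run streptavidin-first and no-streptavidin reactions alongside, with matched incubation times. Recovery of the yield points to loading, but confirm by gel shift that the late streptavidin really bound, since a helicase covering the biotin would give a false rescue. If it cannot bind, or the helicase exchanges too quickly for the order to matter, move the biotin at least 20 to 30 bp into the duplex, lengthening the duplex if necessary.

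The next possibility is that tetravalent streptavidin links forks into complexes that load or unwind poorly. A native gel without enzyme will show several shifted bands or material in the well. Adding the DNA to a larger excess of streptavidin usually fixes this, and monovalent streptavidin avoids it entirely.

If the shortfall survives preloading, a distant biotin and a clean one-to-one complex, some helicases probably do fall off or stall permanently at the obstacle. That would be a real property of the enzyme, which you can examine by varying the linker length or obstacle size. The present result alone does not argue against strand exclusion.

In all of these tests, add about 10 µM free biotin with the ATP and check that the released biotinylated strand stays shifted. That shows the helicase passed the streptavidin without removing it. Give the annealed fork the same treatment without enzyme, because streptavidin can fall off standard biotin-dT in a duplex unaided and mimic removal. If loss is substantial, use traptavidin, which releases biotin more slowly, or a PEG4 spacer on the biotin.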